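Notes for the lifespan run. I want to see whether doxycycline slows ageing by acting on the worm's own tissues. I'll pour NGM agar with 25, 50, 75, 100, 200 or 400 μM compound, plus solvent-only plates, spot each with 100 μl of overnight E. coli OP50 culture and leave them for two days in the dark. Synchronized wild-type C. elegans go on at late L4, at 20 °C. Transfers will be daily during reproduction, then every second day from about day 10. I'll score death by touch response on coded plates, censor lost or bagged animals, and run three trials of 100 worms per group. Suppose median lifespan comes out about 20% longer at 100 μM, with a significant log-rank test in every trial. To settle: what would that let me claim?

Let's start with what this assay was built around: worms eating a live lawn, with treatments that are assumed to leave that lawn alone. We rely on treated and control animals getting the same food. Doxycycline is an antibiotic, and ordinary OP50 is sensitive to it. Our 100 μM is roughly 45 to 50 μg/ml, far above the few μg/ml or less that inhibits growth, and even 25 μM should be inhibitory. Because we spot directly onto drug plates, controls will grow a thick lawn over two days, while treated plates keep little more than the arrested inoculum.

That gives us two indirect routes to longer life. The worms may be underfed, and they also escape the proliferating bacteria that colonize the ageing pharynx and gut. Could these supply 20%? Yes, either dietary restriction or stopping bacterial growth can produce an effect that large. Doxycycline can also inhibit the worm's mitochondrial translation, so direct action is plausible, but all three explanations predict the same reproducible survival difference.

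We could therefore claim only that doxycycline extends median lifespan by about 20% on live, sensitive OP50. To test action on worm tissues, we should grow bacteria without drug, kill them with paraformaldehyde, wash them, confirm that they no longer grow, and give every plate the same ample amount. A tetracycline-resistant OP50 with matched lawns would be a useful second test. If the extension persists, direct action is well supported, and if it disappears, the food was probably responsible.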